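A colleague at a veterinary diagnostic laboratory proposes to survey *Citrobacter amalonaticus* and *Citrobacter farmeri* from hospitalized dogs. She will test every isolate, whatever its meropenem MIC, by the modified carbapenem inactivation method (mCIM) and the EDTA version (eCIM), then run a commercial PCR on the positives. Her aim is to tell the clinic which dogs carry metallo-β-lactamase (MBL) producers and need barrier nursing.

Most people would start by calling each double positive an MBL, then perhaps withdraw the call if PCR were negative and meropenem tested susceptible. Neither move is safe. Meropenem-susceptible *C. sedlakii* with extra SED-1 gene copies can be positive in both tests without an MBL. Its weak serine activity depletes the disk at the heavy test inoculum, while the EDTA response has no settled explanation. Whether her species do likewise is not established, so she should check. Meanwhile, real MBLs such as IMP-27 can escape PCR and leave MICs low.

She can accept eCIM positives with NDM, VIM or IMP. For double positives without an MBL gene, I recommend these additions.

First, she should record the class as unconfirmed and continue barrier nursing. Carbapenem and ceftazidime-avibactam MICs can expose a mismatch, but cannot prove a false positive.

Second, and most important, she should rerun the mCIM using imipenem in one tube and imipenem-relebactam in another. Each disk sits with a 1 µL loopful in 2 mL broth at 35°C for four hours before transfer to the indicator lawn. KPC, NDM and carbapenemase-negative controls must guide the reading, since there is no accepted threshold. A change from no zone to about 15 mm favors a serine enzyme, KPC included. Performance with low-MIC MBL producers remains uncertain.

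Third, for supporting evidence, she can repeat the mCIM at twofold inoculum dilutions to at least 1:8 and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Wider zones and lower MICs with fewer cells demonstrate inoculum dependence but leave a carbapenemase possible.

Fourth, she should sequence anything unresolved, including isolates without clear recovery, and report any MBL found.

I would approve the survey on these terms, with barrier nursing ending only once inhibitor or sequence evidence weighs against an MBL and true serine carbapenemases are excluded.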